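Replacing chloride around neurons is supposed to reveal what that ion does for their neurotransmitter vesicles. With gluconate as the replacement, the vesicles can stop acidifying early, as though chloride were indispensable. Lower the pH buffer's concentration, however, and they get there slowly. The buffer was probably absorbing what few protons could still be pumped.

Structural biologists can be misled too. A channel that responds to malate can appear unmoved by it under the electron microscope, probably because a cholesterol-like stabiliser, concentrated in the surrounding detergent, competes for its binding sites. In both experiments, something plentiful on each side of the comparison hides a state that the system can reach.

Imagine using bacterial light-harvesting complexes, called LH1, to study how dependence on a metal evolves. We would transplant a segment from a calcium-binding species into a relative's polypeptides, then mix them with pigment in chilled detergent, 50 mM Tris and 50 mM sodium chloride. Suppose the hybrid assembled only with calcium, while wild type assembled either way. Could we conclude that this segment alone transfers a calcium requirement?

This time the ingredient on both sides is salt, and the state it may hide is weak assembly without calcium. The resemblance is one of logic, as nobody knows how salt hinders these complexes. Still, a barely stable hybrid can lose that assembly at an ionic strength, or charge-weighted ion concentration, of about 0.06 M, which this recipe reaches. The sturdier wild type is unaffected. We might announce the origin of a dependence when we had only made a fragile protein that calcium helps.

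The claim needs a test near 0.02 M. Prepare 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, omit the sodium chloride, and chill samples with and without 5 mM calcium chloride. If the hybrid now assembles weakly on its own, say that calcium enhances assembly, giving the factor and the ionic strength. If it doesn't, say only that calcium-free assembly was undetectable in those conditions.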